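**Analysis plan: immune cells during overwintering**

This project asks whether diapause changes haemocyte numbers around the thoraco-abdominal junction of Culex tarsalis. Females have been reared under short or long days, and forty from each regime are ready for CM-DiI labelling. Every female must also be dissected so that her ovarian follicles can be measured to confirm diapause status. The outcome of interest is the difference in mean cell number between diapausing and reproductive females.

Haemocyte counting will precede all dissection. Flight muscle damaged while opening a female acquires CM-DiI and outshines adjacent cells, so scoring the carcass after ovary removal risks an underestimate.

Females will be injected away from the junction with about 75 µM CM-DiI and 0.75 mM Hoechst 33342 in PBS. Following 20 minutes alive at 27°C, they will be cold-anaesthetised and held dorsum up, with wings spread and no load on the thorax. Cells within preset landmarks will be scored immediately through the unopened cuticle. Only these values will enter the estimate of the group difference and its 95% confidence interval.

Because the extent of masking in this species is uncertain, a subset from each group will be rescored after dorsal wall dissection. We will report each female's intact minus dissected count and any new muscle staining, without applying a borrowed correction.

Diapausing females accumulate fat, so cell visibility and autofluorescence will be assessed in both groups. Conclusions will be restricted to cells detectable from the surface.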